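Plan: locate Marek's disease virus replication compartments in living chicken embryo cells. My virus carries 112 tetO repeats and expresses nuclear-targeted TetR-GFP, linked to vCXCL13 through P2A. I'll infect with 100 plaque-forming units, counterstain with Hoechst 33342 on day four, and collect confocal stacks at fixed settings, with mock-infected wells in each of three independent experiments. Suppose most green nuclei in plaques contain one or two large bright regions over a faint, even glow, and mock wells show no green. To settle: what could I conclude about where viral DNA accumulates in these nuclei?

Let's start with what makes a region green. Each genome offers up to 112 binding sites for TetR dimers, while unbound TetR-GFP diffuses through the nucleus. Herpesviruses amplify their DNA in compartments that grow and merge, so we would expect many tagged genomes to blur into a few large bright regions over a faint pool of free protein.

Could we get the same picture from TetR-GFP clumping without binding tetO? Our mock wells can't tell us, because they contain no reporter. But to mislead us, aggregation would have to build one or two large bodies in most infected nuclei and outshine the genuine binding sites. TetR-GFP is normally soluble and diffuse without operators, and P2A separates most of it from the chemokine during translation. Aggregates would tend to be compact, vary in number and favour the highest-expressing cells. Meanwhile, replicating genomes supply abundant high-affinity sites, so binding is much the likelier explanation.

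We might also wonder about nucleoli, which often come in ones and twos and can collect proteins with basic nuclear targeting signals. That enrichment is usually modest, and we can compare the green regions with nucleoli in transmitted light. Hoechst alone won't separate them, since both structures can stain weakly, although host chromatin pushed to the margins would favour replication compartments. For direct confirmation, we could add doxycycline to a spare well, which should disperse operator-bound signal.

So we can reasonably conclude that, in most of these infected nuclei on day four, viral DNA accumulates in one or two large, discrete regions, best read as replication compartments. The even glow is most likely free TetR-GFP. We are locating accessible tagged DNA, so the images won't count genomes, reveal packaged DNA or directly demonstrate ongoing synthesis.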